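When does "no difference" mean that we added up too soon? Bacteria in a well form both a surface ring and a bottom film. Oxygen-free respiration can boost mainly the film, but the standard assay dissolves the stain from both together, and a thick ring can drown the response.

Neurons in the thalamus, driven by alternating current at the cerebellum, often fire at two opposite points in each cycle. Averaging the spike phases sets one cluster against the other, giving almost zero. Both summaries fail because their ingredients disagree.

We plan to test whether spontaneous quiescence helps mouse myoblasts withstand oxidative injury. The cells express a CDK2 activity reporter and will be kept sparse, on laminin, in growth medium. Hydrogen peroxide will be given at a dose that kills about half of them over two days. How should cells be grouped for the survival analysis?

Whatever groups we choose will each be reduced to one curve, which flattens any contrast inside them. "Cycling before peroxide" could be the whole well, holding two populations. Stressed epithelial cells often withdraw into quiescence and then survive better. Should myoblasts do so, the cycling curve will rise towards the quiescent one, and we might dismiss real protection. This needs checking in muscle cells.

Unlike ring and film, these populations cannot be told apart by position, so starting labels must be supplemented by history. Measure CDK2 every 12 minutes, from a day before dosing to two days after. Plot already quiescent, converting and persistent lineages separately, reverting to two groups only if converters are scarce. Repeat, with peroxide and vehicle, in cells unable to enter quiescence, which should suffer more if it protects. A p21 knockout is the candidate, once shown to lack that state in myoblasts.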